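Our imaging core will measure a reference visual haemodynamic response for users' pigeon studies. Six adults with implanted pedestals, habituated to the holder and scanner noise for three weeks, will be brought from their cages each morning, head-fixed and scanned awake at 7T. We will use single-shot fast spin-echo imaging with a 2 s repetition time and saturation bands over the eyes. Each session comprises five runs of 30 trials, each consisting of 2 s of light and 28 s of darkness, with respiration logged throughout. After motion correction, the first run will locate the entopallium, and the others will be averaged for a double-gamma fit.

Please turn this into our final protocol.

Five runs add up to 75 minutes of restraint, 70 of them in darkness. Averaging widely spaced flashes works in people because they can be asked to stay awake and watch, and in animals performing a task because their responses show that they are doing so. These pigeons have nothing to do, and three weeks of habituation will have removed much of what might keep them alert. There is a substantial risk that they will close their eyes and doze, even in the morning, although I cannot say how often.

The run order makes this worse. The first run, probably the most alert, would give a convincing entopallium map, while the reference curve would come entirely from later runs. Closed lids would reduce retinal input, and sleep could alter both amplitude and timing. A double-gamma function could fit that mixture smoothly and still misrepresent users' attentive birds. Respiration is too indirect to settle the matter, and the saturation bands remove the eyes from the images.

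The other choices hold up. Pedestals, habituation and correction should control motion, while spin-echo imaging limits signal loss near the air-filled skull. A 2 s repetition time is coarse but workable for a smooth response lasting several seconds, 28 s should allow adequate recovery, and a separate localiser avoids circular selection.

What would give a pigeon a reason to keep watching? Rejecting sleepy trials could leave very few, whereas a light that announces water should hold a thirsty bird's attention. Drinking might seem likely to spoil the images, and reasoning cannot settle that. Limited experimental evidence from pedestal-fixed pigeons suggests that the head barely moves when the lower jaw is free. Confirm this from the motion estimates in your first session.

For the final protocol, keep your sequence, timing and analysis. With ethical approval, withhold water overnight and restore it after scanning. During habituation, teach the birds to drink from a receptacle at the beak tip. Offer about 0.2 ml for 1 s during every light, then pump away the remainder. Log jaw movements with a piezoelectric sensor, checking for sleep or satiety if drinking stops. Localise with run one, fit runs two to five, and describe the reference as a response to light plus water, since the two always coincide.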